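Dear colleague,

Counting bacteria from rinsed seedling roots is meant to reveal which strain colonises best. But clumping strains build thick films that shear off in the rinse, so excellent colonisers can score as ordinary ones.

Something similar happens when bacterial films are stained violet and the dye is dissolved in ethanol for measurement. Treated films can hold back more dye, hiding a real increase until acetic acid releases the remainder. Both assays mistake what was recovered for what was present. Now consider your proposal.

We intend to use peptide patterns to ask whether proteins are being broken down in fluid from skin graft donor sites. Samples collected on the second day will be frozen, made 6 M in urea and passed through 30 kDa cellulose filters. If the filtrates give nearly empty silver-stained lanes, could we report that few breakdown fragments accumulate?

You would be describing a whole sample after throwing part away, and when attachment governs the split, some of the target goes uncounted. Your used filter is the rinse water or the still-violet film. Fragments probably remain there, bound to large proteins or the membrane, so you might overlook extensive breakdown.

Urea alone recovers wound fluid peptides poorly, and mass spectrometry of the same filtrate won't restore them. As with the dye, you need better extraction, although yours should start from fresh aliquots. Include 0.05% RapiGest surfactant or 0.1% trifluoroacetic acid with the urea, leave for 30 minutes at room temperature, and filter beside a urea-only aliquot. Either additive gives more bands and identifications. Until you have compared them, please describe those lanes only as what urea recovered.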